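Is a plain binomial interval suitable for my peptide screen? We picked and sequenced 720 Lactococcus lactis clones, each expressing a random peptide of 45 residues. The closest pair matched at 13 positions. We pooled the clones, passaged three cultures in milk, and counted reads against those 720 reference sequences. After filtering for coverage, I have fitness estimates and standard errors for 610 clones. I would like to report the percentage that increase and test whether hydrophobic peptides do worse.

Yes, a binomial interval with one observation per clone is suitable here.

It becomes misleading when a supposedly random library contains families of sequences differing by a residue or two, created during construction or propagation. Such relatives can clear coverage filters and turn up in every culture. A large family then counts one ancestor's success or failure many times, shifting the percentage and making the interval too narrow. In that situation, you would cluster by sequence similarity and count families.

What settles your case is that the closest pair matches at only 13 of 45 positions. Every pair therefore differs at 32 or more, and you counted only those references. Any cutoff meant to join close relatives would leave each clone alone, so you can proceed as planned.

1. Call a clone a hit if its fitness is significantly above the population mean, stating your significance rule and how you handled multiple testing. Let k be the number of hits.

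2. Calculate the hit rate as h = k/n, with n = 610.

3. Calculate the 95% Wilson interval as [h + z²/(2n) ± z√(h(1 − h)/n + z²/(4n²))]/(1 + z²/n), with z = 1.96.

4. Regress fitness on hydrophobicity using all 610 clones and weights of 1/SE². Inspect the residuals, then report the slope, its interval and R². You do not need a random effect for family.

5. Report that 720 clones entered the pool and 610 passed the filter. The missing 110 may include particularly harmful peptides, so your percentage describes the clones you could measure.

When writing it up, remember that an increase means a clone outgrew the pool average. A peptide that does nothing can manage that if many of its competitors carry a burden.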